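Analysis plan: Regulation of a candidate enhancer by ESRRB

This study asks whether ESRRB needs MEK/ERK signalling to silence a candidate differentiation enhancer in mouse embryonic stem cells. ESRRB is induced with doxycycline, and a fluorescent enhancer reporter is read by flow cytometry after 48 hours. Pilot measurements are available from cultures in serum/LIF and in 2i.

The primary contrast will be serum/LIF with versus without 1 µM PD0325901 alone, which maintains ERK suppression. Repression will equal 1 − (induced/uninduced), from background-subtracted medians across three biological replicates.

Data from 2i will be secondary, because CHIR99021 restores phosphorylated ERK from approximately 8 hours after feeding, even without induction. Nanog autorepression, for example, survives 2i but not PD0325901 alone.

As evidence across laboratories is mixed, we will immunoblot phosphorylated and total ERK throughout the 48 hours. Independence will be declared only if silencing withstands verified, uninterrupted suppression.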